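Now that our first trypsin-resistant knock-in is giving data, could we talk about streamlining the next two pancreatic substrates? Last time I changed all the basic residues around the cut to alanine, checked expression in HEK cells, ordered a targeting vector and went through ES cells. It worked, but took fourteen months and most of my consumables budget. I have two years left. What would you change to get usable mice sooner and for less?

I'd switch to CRISPR editing in zygotes and run both substrates in parallel. Have your core electroporate Cas9 protein, a guide cutting within about 10 bases of the change, and a single-stranded donor of 120 to 200 bases, directly in your experimental strain. Expect founders in about three months and homozygotes in eight to ten, usually for much less than ES targeting.

I'd also change fewer residues. Replacing every basic residue worked once, but it can add little resistance and leave you with a near null, and HEK expression won't reveal that. Start with only the residue just before the cut, preferably changed to glutamine, which removes the charge but keeps similar bulk. Spend four to six weeks comparing that with alanine and broader versions. Test both trypsin resistance and function, since trypsin may move to a nearby lysine or arginine, and take the smallest change that passes both.

Build in a silent change that prevents recutting and a restriction site for genotyping, keeping clear of splice junctions. Founders are often mosaic, so breed two per line to wild type and sequence the locus in their offspring. Cells can hide both residual cutting and lost function, so before expanding, check cleavage in challenged pancreas and compare untreated homozygotes with wild type and any substrate and protease knockouts. A line resembling the substrate null won't give a clean test.

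If the changes are too spread out for one oligo, use a long single-stranded donor. If a knockout already exists, AAV delivery of wild-type or resistant protein can give a quicker pilot, though pancreatic expression can be patchy.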